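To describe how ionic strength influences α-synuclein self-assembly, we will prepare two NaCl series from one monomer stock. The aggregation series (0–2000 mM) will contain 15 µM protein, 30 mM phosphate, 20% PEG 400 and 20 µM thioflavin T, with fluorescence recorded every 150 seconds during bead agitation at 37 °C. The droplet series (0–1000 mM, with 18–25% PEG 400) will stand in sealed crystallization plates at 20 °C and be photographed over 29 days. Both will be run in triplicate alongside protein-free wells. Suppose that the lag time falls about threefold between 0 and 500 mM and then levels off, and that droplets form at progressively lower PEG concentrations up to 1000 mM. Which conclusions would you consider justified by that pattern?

Thioflavin T reports amyloid formation, so its lag time measures how quickly fibrils appear, while the plates map where droplets form. Salt can assist both by screening repulsion between the protein's acidic tails.

The assays differ in temperature and agitation, but those settings are constant within each series and so cannot create either salt trend. They would matter if you used the contrast between the curves to argue for different mechanisms, which your descriptive aim does not require.

Two conclusions are justified. Under agitation at 37 °C, NaCl shortens the aggregation lag about threefold, with little further effect above 500 mM. At rest at 20 °C, it promotes droplet formation, lowering the PEG requirement up to 1000 mM.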